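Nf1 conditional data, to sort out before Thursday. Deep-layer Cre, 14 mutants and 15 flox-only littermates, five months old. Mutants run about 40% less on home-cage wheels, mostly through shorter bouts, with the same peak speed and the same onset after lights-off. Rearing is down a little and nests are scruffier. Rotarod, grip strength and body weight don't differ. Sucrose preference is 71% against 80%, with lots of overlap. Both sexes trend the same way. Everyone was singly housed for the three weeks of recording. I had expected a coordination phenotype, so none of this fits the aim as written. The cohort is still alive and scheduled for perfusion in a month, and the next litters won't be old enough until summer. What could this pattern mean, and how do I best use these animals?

My best bet is reduced motivation or stamina, since peak speed, coordination and circadian onset are intact. That could be cortical, but mildly unwell mice look the same, and Nf1 loss outside the brain can cause tumors without changing weight. If your driver is Rbp4-Cre, it also recombines in liver, which enlarges with activated MEK1 and might with Nf1 loss. Greater sensitivity to isolation comes third. The sucrose result is too weak to call anhedonia.

I'd use the month this way:

- This week, get blinded body condition scores, abdominal palpation, blood counts and liver enzymes with your vet. Replot running by animal and day, since a growing deficit suggests illness or isolation.
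- In weeks two and three, run progressive ratio or an effort-based choice task, then treadmill endurance in healthy animals. With Rbp4-Cre, use sweet rewards and at most a 2 to 4 hour fast, since ordinary restriction can kill its MEK1 mutants. Low effort with normal endurance and free reward intake supports motivation. Poor endurance points toward a physical cause.
- In week four, run a ladder or tapered beam, which catches deficits that rotarod misses and addresses your original aim.
- At perfusion, weigh liver and spleen and inspect the viscera and nerve roots. Take fresh tissue, including liver, before fixation for recombination PCR.

If they're healthy and testing overruns, ask to postpone perfusion, since you can't replace them until summer. Add Cre-only controls to that next cohort.

On Thursday, I'd present this as reduced voluntary activity with preserved gross motor function, cause under investigation.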